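A readout fed by two quantities can make a strain look strong in one when it merely has more of the other. That is my note from today's reading on macrophages. Offered equal numbers of a mutant bacterium and its parent, they can swallow more of the mutant. The extra load probably hides a weaker inflammatory signal per bacterium, so the deleted protein looks irrelevant. The advice is to measure uptake and compare at matched loads.

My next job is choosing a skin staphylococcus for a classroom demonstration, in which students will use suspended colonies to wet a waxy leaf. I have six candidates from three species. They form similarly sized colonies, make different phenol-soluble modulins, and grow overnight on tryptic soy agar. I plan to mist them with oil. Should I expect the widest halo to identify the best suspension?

My readout also has two inputs, activity and ease of travel, and plenty of one can cover for a shortage of the other. Halo width corresponds to the inflammatory signal, and movement across agar to uptake. A candidate with mobile peptides could therefore win on the plate and disappoint on the leaf, while a better one goes back in the freezer. I can't predict whether that will happen among these six.

Halos can misrank staphylococci, probably because poorly soluble modulins linger at the colony, so a smaller halo may accompany the most active extract. I can't adjust mobility as one adjusts a bacterial dose, but I can bypass the agar. I'll grow duplicate plates, mist one set, and vortex each unsprayed colony in 500 µL of water. Then I'll measure 20 µL drops after one minute on Parafilm, beside water and 1% SDS, and choose by drop diameter across three independent cultures.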